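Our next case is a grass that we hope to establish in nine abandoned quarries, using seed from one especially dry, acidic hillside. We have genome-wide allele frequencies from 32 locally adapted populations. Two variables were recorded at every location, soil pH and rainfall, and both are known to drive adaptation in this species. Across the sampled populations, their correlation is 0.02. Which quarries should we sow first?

The usual approach puts every variable into one latent factor mixed model, and its weakness is noisy coefficients when few populations must disentangle correlated predictors. That is when you would fit each variable separately and stack the effects. But look at our correlation, which is practically zero. Rainfall and pH aren't competing for the same signal, so go ahead with the joint fit.

Standardize both, estimate the effect matrix B across your L SNPs, and take each quarry's scaled difference d from the hillside. Compute the geometric offset, dᵀBᵀBd/L, and sow the lowest-scoring quarries first.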